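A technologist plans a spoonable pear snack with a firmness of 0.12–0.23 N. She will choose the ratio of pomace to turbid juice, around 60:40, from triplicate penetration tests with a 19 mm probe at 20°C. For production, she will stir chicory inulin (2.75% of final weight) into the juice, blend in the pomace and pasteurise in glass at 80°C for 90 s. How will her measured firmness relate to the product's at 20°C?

If the finished snack missed its firmness range despite consistent penetration tests, the cause would lie in what those tests apparently omit: the inulin and the heating. Both come after the ratio is chosen, so agreement among triplicates would reveal neither. From a mid-range value of about 0.175 N, however, firmness would have to shift by roughly 30% to fail.

Inulin could do that if it formed a particle gel, but this generally needs roughly 10–15% or more for long-chain material, and more for native chicory inulin. Here it is about 7% while in the juice alone, and only a little over 3% of the water phase once the moist pomace is added. It should act mainly as a dissolved solid, adding slight body. The resistance to the probe will come chiefly from packed pomace particles.

Heating could soften those particles by breaking down pectin, or firm the mixture by swelling the fibre. Yet 80°C for 90 seconds is mild, even allowing for slower warming and cooling in glass. At pear's pH of around 4, pectin breaks down slowly, and little inulin will hydrolyse. Some extra hydration is plausible, but already wet pomace has limited scope for it.

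Her measured firmness should therefore be a good guide to the product's at 20°C, with a small difference that is more likely upward than downward. Choosing a ratio that reads near 0.17 N should keep the snack within 0.12–0.23 N, and a finished jar tested with the same probe and sample geometry would confirm it.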